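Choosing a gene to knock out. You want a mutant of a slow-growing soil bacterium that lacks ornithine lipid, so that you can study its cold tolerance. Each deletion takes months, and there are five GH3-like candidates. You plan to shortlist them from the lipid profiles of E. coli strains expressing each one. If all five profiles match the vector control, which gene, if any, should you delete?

Do not choose or exclude genes from these profiles. The GH3-like OlsH can give nothing detectable in living E. coli yet work in supplemented lysate, and your candidates might too. Incubate each lysate and a vector control with labelled ornithine, 4 mM ATP, 2 mM MgCl₂ and detergent-dispersed fatty acid for 30 minutes at 30 °C. Test palmitate and the expected 3-hydroxy acid separately, since the latter can give far less signal. Extract the lipids and run thin-layer plates. Delete first a gene whose lysate makes labelled lipid, absent from the control, with either acid.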